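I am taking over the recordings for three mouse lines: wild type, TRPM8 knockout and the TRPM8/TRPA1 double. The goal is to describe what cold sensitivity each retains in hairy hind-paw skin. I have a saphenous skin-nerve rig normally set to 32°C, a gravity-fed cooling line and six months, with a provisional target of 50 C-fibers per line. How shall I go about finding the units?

Fifty is a small window on a mixed population. It will show me whatever is plentiful, but a type present at a few percent may never come into view, even if each of its members does the work of several others.

If I simply prod with a rod, the plentiful type in both knockouts will be the weak responders. The single knockout's strong, fast-adapting fibers could go unrecorded, probably through scarcity, since even those that respond to prodding get missed. I'd underrate that line and might call it identical to the double.

So each line gets two searches, with the rig turned up to 34°C, clear of those fibers' thresholds, and the flow increased. In the rod search I'll cool every unit, and that alone will give my prevalence figure.

For the other, I'll split filaments until each has C-fiber activity and one to five mechanical fields, and set the gain to catch small spikes. I'll guide a 1 cm³ ice cube just over the corium without contact. Wherever firing starts at once and stops soon after withdrawal, I'll ring the spot, confirm one unit, rewarm, cool to about 7°C over a minute and test mechanosensitivity. I'll log at least 100 filaments per knockout, including the silent and multi-unit ones.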